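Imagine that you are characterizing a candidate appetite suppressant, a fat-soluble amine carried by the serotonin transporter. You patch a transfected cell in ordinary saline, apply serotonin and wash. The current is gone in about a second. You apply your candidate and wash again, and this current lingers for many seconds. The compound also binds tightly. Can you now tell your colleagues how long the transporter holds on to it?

You can't yet, because you have filled the cell with drug. Its uncharged form crossed the membrane, and now it is trickling out and driving fresh transport cycles.

Start such experiments with the bath at pH 5.5, where about eighty times less of the amine is uncharged. Now, here is the part to remember. Even at that pH, with healthy-looking amplitudes, enough drug can come back out to stretch the decay.

So deny it anywhere to bind. Apply five to ten times Km, then change straight to 100 micromolar cocaine, still at pH 5.5, within a tenth of a second. Each transporter gets caught as it faces outward. Do the same with serotonin and fit one exponential to each trace.

Your impressive difference may disappear entirely. If both decay at around three per second, you are timing the potassium-dependent return, and release is at least that fast. Only slowness that survives cocaine argues for slow release or a slow conformational step, however tight the binding. Not every lab finds the same thing, so run both washouts and see for yourselves.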